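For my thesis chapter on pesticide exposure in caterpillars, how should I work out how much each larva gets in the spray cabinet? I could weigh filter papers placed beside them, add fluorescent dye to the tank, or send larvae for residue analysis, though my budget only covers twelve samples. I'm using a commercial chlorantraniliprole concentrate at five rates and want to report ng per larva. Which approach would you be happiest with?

I'd be happiest with dye washed off the larvae themselves, checked by residue analysis. Filter papers lose weight through evaporation and catch spray differently, so use them only to check consistency between runs.

1. Add about 0.1% fluorescein to each mix and spray 10 to 15 spare, weighed larvae per rate over three runs.
2. Immediately rinse each in a known volume of pH 9 buffer, keep the rinses dark, and read against tank mix standards. Include unsprayed and spiked larvae for background and recovery.
3. Multiply microlitres deposited by measured chlorantraniliprole concentration in mg/L to get ng deposited per larva. Concentrates can differ from their labelled strength, which dye won't reveal.
4. Spend nine residue samples on three larval pools each at the low, middle and high rates, frozen immediately, and three on the matching tank mixes, sampled while stirring. If the mixes show similar percentages of target, correct the other two rates by their average.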